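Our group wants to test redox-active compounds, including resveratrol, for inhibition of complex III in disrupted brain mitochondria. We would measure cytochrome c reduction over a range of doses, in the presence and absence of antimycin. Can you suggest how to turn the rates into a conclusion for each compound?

The natural first move is to plot only the antimycin-sensitive difference, but that can suggest inhibition you have not shown. In mouse brain preparations, 50 μM resveratrol lowers this difference, apparently by lifting the insensitive rate while the total stays up.

For every compound and dose, put the total, the insensitive rate and their difference on one graph in absolute units. Treat a falling total with a constant background as support for inhibition. When a growing background accompanies a shrinking difference, describe both changes and seek independent evidence before calling that compound an inhibitor.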